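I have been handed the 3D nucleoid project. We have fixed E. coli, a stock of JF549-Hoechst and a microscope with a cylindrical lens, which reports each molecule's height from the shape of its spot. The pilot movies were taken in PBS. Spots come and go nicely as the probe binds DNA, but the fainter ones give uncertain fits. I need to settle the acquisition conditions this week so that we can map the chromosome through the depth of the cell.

My first thought is to keep PBS, since binding already supplies the blinking and thiols push many dyes into dark states. That would probably cost me photons. Rhodamine–Hoechst probes need no switching buffer, yet they are brighter in Tris with cysteamine (MEA), and their binding times stay similar. The cylindrical lens changes nothing about the dye, and fitting spot shapes makes photons especially valuable.

So the buffer comes first. I will make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 after the MEA goes in. I need no oxygen scavenger.

I will permeabilise with 0.5% Triton X-100 for 45–60 minutes and wash. Then I will add probe at 400 pM and work towards 800 pM, stopping before the stretched spots overlap. Each movie will be 10,000–15,000 frames under inclined (HILO) illumination at 1–5 kW/cm², with 20–30 ms exposures to suit events lasting about 20–50 ms.

How much should I expect? JF503-Hoechst benefits most, with roughly a third less localisation error. Since error scales approximately as 1/√N for N photons, that is like doubling the signal. My probe will probably gain less, so I will image the same cells in both buffers at identical settings, washing at least three times between them. I will compare photons per frame and nearest-neighbour (NeNA) precision on unmerged localisations. Shorter events could indicate induced blinking, so I will also compare durations and confirm that the localisation rate holds steady. Only then will I merge consecutive localisations for the 3D map.

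I must not write that MEA itself causes any gain, because buffer species, pH and salt change too. That claim would need a matched MEA-free control. If we later add PAmCherry, which reducing buffers can impair, I will use thiol-free 150 mM Tris at pH 8.0.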